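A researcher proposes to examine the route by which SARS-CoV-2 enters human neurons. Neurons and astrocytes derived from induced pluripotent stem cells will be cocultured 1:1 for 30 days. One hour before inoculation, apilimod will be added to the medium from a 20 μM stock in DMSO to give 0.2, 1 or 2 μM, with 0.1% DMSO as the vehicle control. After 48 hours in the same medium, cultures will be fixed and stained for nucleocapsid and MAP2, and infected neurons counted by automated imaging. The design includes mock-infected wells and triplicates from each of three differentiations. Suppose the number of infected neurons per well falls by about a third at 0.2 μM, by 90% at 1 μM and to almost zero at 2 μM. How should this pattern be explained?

Let's work out what goes into each well before interpreting the curve. The stock is 20 μM, so reaching 0.2 μM takes a 1:100 dilution, 1 μM takes 1:20, and 2 μM takes 1:10. The treated wells therefore contain 1%, 5% and 10% DMSO. Our vehicle control contains 0.1%, which is ten to a hundred times less.

Is that enough to matter? Over 49 hours, 1% DMSO can already stress neurons and astrocytes. At 5% we expect extensive neurite loss and cell death, and at 10% we expect very little of the culture to survive. Those effects line up with a modest fall, a 90% fall and almost nothing left to count. Because our readout is infected neurons per well, a neuron that dies, detaches or loses MAP2 looks just like one that was protected. Untreated or vehicle-treated mock wells would not reveal this.

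Could apilimod also be working? It inhibits PIKfyve, disrupts late endosomal trafficking and can block endosomal entry of this virus, so some of the fall at 0.2 μM could be real. But it typically acts at tens of nanomolar, so we would expect much of its specific effect to be present already at that lowest dose. The steep additional loss fits the solvent better, and even the first point lacks a matched control.

The likeliest explanation is therefore DMSO toxicity, and the pattern does not establish an endosomal entry route. We can check the existing images for total MAP2-positive neurons and nuclei, which should collapse at the two higher doses. We should then repeat with a stock of at least 2 mM, holding DMSO at 0.1% in every well, extending the doses down into the low nanomolar range and including uninfected, drug-treated wells. A fall in the infected fraction while neuron numbers hold steady would support a PIKfyve-dependent step.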